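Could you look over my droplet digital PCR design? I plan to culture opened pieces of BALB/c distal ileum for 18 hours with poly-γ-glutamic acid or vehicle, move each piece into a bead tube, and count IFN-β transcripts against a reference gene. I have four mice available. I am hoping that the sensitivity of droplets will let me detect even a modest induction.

Save the medium, since droplets cannot count RNA you discard. Explants can shed villi, and under your conditions IFN-β mRNA rises in those villi, with no clear rise in what remains.

Pair treated and vehicle pieces by mouse and Peyer's patch status, as villi from patch-bearing pieces respond more. Pool the medium with gentle cold PBS rinses and try 500 × g for 5 minutes at 4 °C. If microscopy shows that this pellets the villi, lyse them immediately. Extract each piece separately, and run droplets on both fractions.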